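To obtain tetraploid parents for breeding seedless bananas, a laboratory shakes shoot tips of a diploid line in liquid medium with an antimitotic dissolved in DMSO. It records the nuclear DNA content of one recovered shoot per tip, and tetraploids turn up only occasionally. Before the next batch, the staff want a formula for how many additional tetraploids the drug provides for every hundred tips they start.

Begin with the routes to a tetraploid shoot. The tip may already contain doubled cells, it may double while being shaken with solvent, or the drug may double it. The cytometer shows the same peak in every case, so counting all tetraploids as gains gives the drug credit for all three routes.

Leaving out the drug, while keeping DMSO, agitation, timing and transfers unchanged, closes only the third route. A concurrent batch of equal size, handled that way and screened identically, therefore shows what the laboratory would have obtained anyway.

Let T and C be tetraploids per starting tip with and without the drug. A hundred tips give 100T with it and 100C without it, so the net gain is 100(T − C). Dividing by starting tips also accounts for any that the drug kills. Put a confidence interval on the difference. If it includes zero, no gain has been demonstrated.

Evidence for drug-free doubling is too sparse to supply a value of C for banana. It must be measured, because when T is only a few percent, C could be just as large.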